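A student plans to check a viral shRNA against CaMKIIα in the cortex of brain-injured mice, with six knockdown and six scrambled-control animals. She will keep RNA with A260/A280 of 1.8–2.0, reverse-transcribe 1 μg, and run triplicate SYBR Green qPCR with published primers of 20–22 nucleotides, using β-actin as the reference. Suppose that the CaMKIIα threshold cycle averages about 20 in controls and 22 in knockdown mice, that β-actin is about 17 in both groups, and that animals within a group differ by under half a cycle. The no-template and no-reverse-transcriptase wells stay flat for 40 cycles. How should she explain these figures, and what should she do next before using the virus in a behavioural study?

The comparison assumes that the groups differ only in the hairpin's target. Both receive virus and injury, so those effects should largely cancel. β-actin deserves a thought because injury and gliosis can change its expression, but it would have to differ fourfold between groups to create this result. It sits at 17 cycles in both from equal RNA input, so it is not generating the difference.

SYBR Green also detects primer-dimers and unintended products, and that background would not cancel, because it matters more where the target is scarcer. However, it would have to contribute appreciably by cycles 20–22, whereas her no-template wells stay flat through 40. The flat no-reverse-transcriptase wells likewise exclude meaningful genomic DNA signal. An unintended cDNA product remains possible, but is unlikely to compete with such an abundant transcript, and a background shared by both groups would make the knockdown look smaller.

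Converting cycles to a fold change also assumes near doubling in each cycle. Even at 90% efficiency, two cycles represent about 3.6-fold, or 72% knockdown rather than 75%, which leaves the interpretation intact.

She should explain that ΔCt is 3 in controls and 5 in knockdown mice, giving a ΔΔCt of 2. CaMKIIα mRNA in the sampled cortex is therefore about 25% of the control level, a knockdown of roughly 75%, and the shift is well beyond the variation between animals. A melt curve and dilution series are sensible routine confirmations, but there is no reason to expect them to overturn it. Her main next step is to confirm that CaMKIIα protein falls, by immunoblot or immunostaining, in the region and at the time relevant to behavioural testing. If it does, she can proceed with the same scrambled virus as her control.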